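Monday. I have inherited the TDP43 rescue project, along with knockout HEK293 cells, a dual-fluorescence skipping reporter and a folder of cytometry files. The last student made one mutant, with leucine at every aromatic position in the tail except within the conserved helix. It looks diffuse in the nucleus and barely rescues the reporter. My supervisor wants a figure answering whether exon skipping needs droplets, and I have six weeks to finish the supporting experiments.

Aromatic residues in this tail do different jobs. Phenylalanines drive condensation, while two tryptophans flanking the helix support skipping and are unnecessary for droplets. The inherited mutant lost both kinds, so its intact helix is no reassurance and its failure cannot answer the question.

I need the smallest change that prevents condensation. I will replace only the phenylalanines in the disordered segments with serine, retaining the tryptophans, tyrosine and helix. Alongside it I will mutate just the two tryptophans. I expect the first protein to be diffuse and mostly active, and the second to condense but skip poorly.

I must compare foci at equal nuclear concentrations, then test purified full-length protein with and without RNA. For function, I will plot each cell's ratio of skipping signal to constitutive signal against protein abundance. Wild type and deletions of the tail and of RNA binding will set the scale. Endogenous targets in stable lines near normal expression come last.

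If the phenylalanine mutant rescues, that outweighs the old failure, though I cannot exclude assemblies too small to see.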